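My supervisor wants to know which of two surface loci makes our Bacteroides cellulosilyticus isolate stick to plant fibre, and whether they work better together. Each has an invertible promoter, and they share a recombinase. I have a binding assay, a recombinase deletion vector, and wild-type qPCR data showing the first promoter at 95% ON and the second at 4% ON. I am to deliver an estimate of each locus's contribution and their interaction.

An interaction estimate needs all four stable combinations, so the answer depends on my strain building. Simply deleting the recombinase will give me mainly ON/OFF, the state most cells already occupy. If the switches are independent, OFF/ON has a frequency of 0.05 × 0.04 = 0.002. For a 95% chance of seeing it, I would need ln(0.05)/ln(1 − 0.002), or around 1,500 independent mutants. Siblings from one integrant could be worse.

It makes more sense to unlock one mutant and lock it again, since a plasmid copy of the recombinase can flatten the skew.

First, I will verify any one markerless deletant. Second, I will put the complete gene and a functional promoter on a replicating shuttle vector, so that I can get rid of it afterwards. Third, I will mate that into the deletant and maintain selection.

Fourth, I will compare its orientation PCR with those of the parent and wild type. I need both directions well represented at both loci, and will lengthen growth or change expression otherwise. The precedent is just one enzyme in one species, so I cannot assume equal shares.

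Fifth, I will subculture parallel lines without drug until patching readily reveals sensitive colonies. Sixth, I will genotype those, putting fresh qPCR frequencies into the same formula. About 30 will do if the rarest class reaches a tenth. Seventh, I will restreak and freeze several independent isolates of each class. Allelic exchange is my fallback for a missing class or a stubborn plasmid.

Before measuring binding, I need PCR to show no plasmid, no intact recombinase gene, and no flipping after passage. I will sequence the switches for differences in repeat number and quantify both transcripts in every class, since an apparent binding interaction could reflect altered expression. I also need fibre-free settling controls, because clumping could masquerade as attachment. Then I can fit both effects and their interaction.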